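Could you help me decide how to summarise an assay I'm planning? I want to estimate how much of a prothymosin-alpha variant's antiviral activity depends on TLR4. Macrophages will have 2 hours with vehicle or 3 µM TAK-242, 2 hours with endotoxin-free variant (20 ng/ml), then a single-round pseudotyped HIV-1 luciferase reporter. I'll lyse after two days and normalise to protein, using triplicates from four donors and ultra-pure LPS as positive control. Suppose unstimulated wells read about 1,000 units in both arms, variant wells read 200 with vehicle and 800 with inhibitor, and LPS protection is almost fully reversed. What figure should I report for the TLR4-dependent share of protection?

The direct reading is 75%. The variant reduces reporter signal by 80% with vehicle and by 20% with TAK-242, so the share of protection lost is (80 − 20)/80.

That would overstate the role of TLR4 if TAK-242 weakened antiviral responses generally. However, it binds a particular cysteine in TLR4's intracellular domain and, at low micromolar concentrations, largely spares other Toll-like receptors and downstream interferon signalling. Your unstimulated wells also read the same in both arms, so the drug isn't changing baseline susceptibility or reporter output. The almost complete reversal of LPS protection shows that the block is effective, and the endotoxin-free preparation means the effect can be assigned to the variant.

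The direct reading therefore holds. Calculate the share within each donor, using each arm's own unstimulated wells, and give the mean and confidence interval across the four donors. Report that about 75% of the protection is TLR4-dependent, measured as the loss of percentage inhibition with TAK-242.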